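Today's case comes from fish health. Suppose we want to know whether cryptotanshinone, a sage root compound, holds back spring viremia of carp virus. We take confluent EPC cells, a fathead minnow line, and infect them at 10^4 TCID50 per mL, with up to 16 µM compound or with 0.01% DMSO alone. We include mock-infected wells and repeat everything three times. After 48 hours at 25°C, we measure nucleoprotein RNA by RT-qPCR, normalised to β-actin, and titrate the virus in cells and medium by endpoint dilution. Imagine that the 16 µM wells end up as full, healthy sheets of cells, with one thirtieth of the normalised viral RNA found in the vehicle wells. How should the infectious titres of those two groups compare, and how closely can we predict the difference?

We first ask whether the drop in RNA could simply reflect sick cells, since a toxic compound also starves a virus of its host. For that to explain a thirtyfold fall, we would expect thinned or rounded monolayers. Ours are full and healthy, and the RNA is already normalised to β-actin, so we can read the result as reduced viral replication.

Fewer viral transcripts and genomes should mean fewer infectious particles, but the two need not fall in exact proportion. Our PCR counts RNA whether or not it ends up in a working virion, and it reports an amount relative to host RNA, whereas titration counts the infectious virus that has accumulated and survived in the well. Endpoint dilution is also coarse, with an uncertainty of roughly two- to threefold.

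We therefore expect a clearly lower titre in the 16 µM wells. Our best estimate is about thirtyfold lower, or 1.5 log10 units, but we can predict only the rough size, and anything from about tenfold to a hundredfold would be unsurprising.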